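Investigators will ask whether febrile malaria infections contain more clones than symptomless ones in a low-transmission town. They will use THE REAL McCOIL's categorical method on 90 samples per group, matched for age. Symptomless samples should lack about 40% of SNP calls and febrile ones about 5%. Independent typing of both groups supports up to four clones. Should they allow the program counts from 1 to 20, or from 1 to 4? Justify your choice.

Model answer: The groups differ in how much information each sample carries, and the outcome is a fitted quantity. If a model's mistakes concentrate in thin records, a difference in data quality can pass for a difference in biology. Wide bounds allow those mistakes to be large.

Allowing 20 seems neutral, because homozygous calls ought to exclude high counts. This method does not reliably behave that way at low transmission. Single-clone samples without heterozygous calls can receive estimates near the top of a generous range, particularly if many calls are missing or show the minor allele. This is known from simulation, and joint fitting of allele frequencies is only a possible explanation. The symptomless group is more exposed, so any such inflation would probably fall there. The investigators might wrongly link complex infection with protection from fever, or miss a real excess in febrile patients.

They should choose 1 to 4, setting maxCOI to 4 for both groups and M0 no higher. Since this reduces the error but may not abolish it, they should also tabulate missing, heterozygous and homozygous minor-allele fractions by sample and group. Finally, they should repeat the comparison under other caps and starting values, distrusting any association carried by homozygous samples whose estimates change from run to run.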